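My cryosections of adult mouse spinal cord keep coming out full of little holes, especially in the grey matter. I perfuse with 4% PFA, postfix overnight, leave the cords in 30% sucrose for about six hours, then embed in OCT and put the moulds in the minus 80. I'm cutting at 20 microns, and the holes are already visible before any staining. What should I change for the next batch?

This sounds like ice crystal damage, caused by slow freezing and probably incomplete cryoprotection. Air in a minus 80 freezer removes heat slowly, so large crystals grow and leave holes, especially in grey matter.

Keep your fixation, but leave the cords in 30% sucrose in PBS at 4°C until they sink, usually 24 to 48 hours. An initial overnight step in 15% is optional. Blot off the surface sucrose, let the tissue sit in OCT for about 30 minutes, then embed in a small mould with fresh OCT.

Freeze by lowering the mould into isopentane chilled on dry ice, keeping the liquid below the rim, until the block is completely white. A dry ice and ethanol slurry also works if you keep ethanol out of the OCT. Avoid plunging directly into liquid nitrogen, which tends to crack blocks. Store them tightly wrapped at minus 80, and equilibrate for 30 minutes in the cryostat before cutting at about minus 20.

Try one spare piece first. If any remaining holes are smooth, round and lined with endothelial nuclei, they are distended vessels, so reduce the perfusion pressure. Ragged tears that vary between sections point to the blade or cutting temperature.

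Refreezing won't repair the existing blocks, so save those for practice.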